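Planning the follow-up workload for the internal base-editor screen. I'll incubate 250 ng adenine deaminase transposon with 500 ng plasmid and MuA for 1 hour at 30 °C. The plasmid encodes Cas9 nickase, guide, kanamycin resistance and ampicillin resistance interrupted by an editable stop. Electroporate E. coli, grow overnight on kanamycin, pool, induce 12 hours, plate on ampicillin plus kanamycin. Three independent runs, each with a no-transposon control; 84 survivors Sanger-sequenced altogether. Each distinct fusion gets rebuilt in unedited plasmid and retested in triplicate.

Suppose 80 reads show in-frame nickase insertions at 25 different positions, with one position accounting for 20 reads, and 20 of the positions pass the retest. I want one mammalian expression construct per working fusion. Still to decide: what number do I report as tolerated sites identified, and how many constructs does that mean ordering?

Let's follow the counts. We have 84 survivors, 80 in-frame insertions, 25 distinct positions and 20 positions that pass. With one transposon design, an insertion at a given position in the productive orientation and frame specifies one protein, so repeated reads add no constructs.

We might worry that the position with 20 reads is a MuA hotspot. It could be, or that clone could have expanded during growth. This stops us ranking activity by read count and means that unrecovered sites aren't necessarily intolerant. However, no amount of insertion bias makes an inactive fusion pass its own retest.

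We could also recover passengers whose ampicillin stop reverted or was edited by another plasmid in the same cell. Rebuilding each fusion in unedited plasmid deals with that, since rare reversion won't reproducibly give survival above background. Such events may explain some of the five failures.

So we report 20 validated tolerated sites out of 25 candidates, without claiming an exhaustive map, and order 20 mammalian constructs, each preserving its tested junctions and linkers. The position seen 20 times counts once and gets one construct.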